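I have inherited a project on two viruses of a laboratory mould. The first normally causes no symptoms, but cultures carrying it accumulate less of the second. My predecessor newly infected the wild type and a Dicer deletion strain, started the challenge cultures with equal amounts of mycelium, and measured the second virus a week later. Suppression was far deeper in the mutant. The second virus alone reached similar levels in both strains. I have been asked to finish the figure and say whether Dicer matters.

I am tempted to write that Dicer is unnecessary, but I have no record of how the mycelium fared that week. A fungus without RNA silencing might be badly harmed by an otherwise quiet virus. It could then lose genuine exclusion and still support very little challenger. Equal inocula only describe the start, and the challenge-only cultures never faced that first infection.

I will grow both strains with the first virus alone, alongside mocks, until the original harvest day. I need microscopy, biomass and a metabolic viability assay suited to this mould. For each strain, I will calculate 100 × infected signal / mock signal. Beside that goes log10(challenge-only virus level / pre-infected virus level) from a parallel challenge.

Comparably healthy strains would let me interpret the deletion. A sick mutant would mean reporting probable damage, with no verdict on whether Dicer is needed or opposes exclusion. I am borrowing from thin evidence in mosquito cultures, so I must measure this here. For now, my legend will identify injury as the main untested explanation.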